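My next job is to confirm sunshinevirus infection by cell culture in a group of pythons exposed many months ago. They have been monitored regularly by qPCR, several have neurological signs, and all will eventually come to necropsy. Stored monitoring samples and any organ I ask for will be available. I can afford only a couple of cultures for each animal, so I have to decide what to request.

These samples come from a long infection in which brain damage accumulates while shedding rises and falls. The damaged brain tempts me, but it seldom yields virus in culture at this stage. I'll therefore compare each snake's serial oral-cloacal swabs by qPCR and culture the richest, however early it was taken. Clarifying it, filtering at 0.45 µm and adding antibacterials and antifungals should control contamination. Pooled liver and kidney from necropsy get the second culture, and brain goes for histology. The evidence is slim, so I'll save spare material and track which specimens work.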